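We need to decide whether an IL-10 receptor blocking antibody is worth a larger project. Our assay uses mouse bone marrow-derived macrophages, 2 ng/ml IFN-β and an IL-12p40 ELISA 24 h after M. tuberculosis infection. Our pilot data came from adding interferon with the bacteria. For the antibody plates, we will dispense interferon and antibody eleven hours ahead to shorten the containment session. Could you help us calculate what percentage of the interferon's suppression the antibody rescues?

A quick rescue percentage could credit the antibody with undoing suppression that never occurred. With an eleven-hour lead, IFN-β itself is likely to increase p40 and TNF-α, even while inducing IL-10. Your pilot represents the schedule that suppresses them.

1. Base the decision on wells receiving IFN-β at infection. Run the eleven-hour schedule alongside as a separate question, because evidence for enhancement is still sparse.
2. For each schedule, include infected wells with and without IFN-β, under both blocking antibody and isotype control. Keep antibody timing, washes, infection and harvest the same.
3. Calculate R = p40 with IFN-β ÷ p40 without it, within each antibody condition. Blockade raises the baseline, so raw differences mislead.
4. Only where the isotype R is clearly below one, calculate percentage rescue = 100 × (blocked R − isotype R) ÷ (1 − isotype R). Expect substantial but incomplete rescue.
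5. Repeat independently, tracking TNF-α, IL-10 and IL-1β as well.

Do not use interferon receptor knockouts to define full rescue. Without added IFN-γ, their p40 is lower than wild-type levels.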